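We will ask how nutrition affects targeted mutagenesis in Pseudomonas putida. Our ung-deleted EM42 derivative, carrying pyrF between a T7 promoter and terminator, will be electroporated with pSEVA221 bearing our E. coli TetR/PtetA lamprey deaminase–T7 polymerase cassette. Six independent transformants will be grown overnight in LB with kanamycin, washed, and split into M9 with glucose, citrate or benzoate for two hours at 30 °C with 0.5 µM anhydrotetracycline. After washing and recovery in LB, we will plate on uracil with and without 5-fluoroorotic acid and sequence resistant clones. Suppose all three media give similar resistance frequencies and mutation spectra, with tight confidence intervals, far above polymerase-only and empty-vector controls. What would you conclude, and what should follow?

The large excess over both controls suggests that the deaminase fusion is causing mutations, so I start by asking when it did so. Deleting ung helps deaminated cytosines persist, and sequencing can confirm the expected transitions in pyrF, making unrelated resistance to fluoroorotic acid an unlikely explanation. Neither control, though, tells me whether the mutations arose during the two hours in M9.

The TetR/PtetA cassette comes from E. coli, and I cannot assume it stays tightly repressed in P. putida, where repressor production and promoter strength may differ, although labs report mixed results and some Tet designs are well controlled in this species. The low copy number of pSEVA221 does not guarantee silence. If the cassette leaks, mutagenesis starts after electroporation and continues through colony growth and the overnight culture, roughly twenty or more generations. The M9 step allows roughly one or two at best, and perhaps none while cells adapt to benzoate. Each split would then inherit the same pool of mutants, producing similar frequencies and spectra whatever the carbon source does. Fusion protein remaining during LB recovery could add further shared mutations.

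Do the tight intervals across six transformants argue against this? Rare early mutations would produce jackpots, but frequent, steady deamination can give quite reproducible frequencies. Existing pyrF mutants would stop growing in M9 without uracil, yet they should survive two hours and recover in LB. True indifference to carbon source remains possible, but it predicts the same result as leakage.

I would conclude that the fusion is very likely mutagenic, while the effect of nutrition remains unresolved. I would repeat the experiment with two additions: plating each culture at the moment of splitting, and carrying an uninduced arm through each medium and recovery. If those frequencies approach the induced ones, this cassette cannot answer the question as used. If induction adds a large, similar increment in all three media, the lack of effect becomes credible for this protocol. I consider leakage a substantial risk, though unproven.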